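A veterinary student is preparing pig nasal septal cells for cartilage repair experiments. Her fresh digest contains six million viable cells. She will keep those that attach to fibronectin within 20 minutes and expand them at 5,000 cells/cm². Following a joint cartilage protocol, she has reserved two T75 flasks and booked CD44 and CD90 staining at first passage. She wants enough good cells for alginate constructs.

Binding to fibronectin is not confined to progenitors. In human septal digests, around half the cells can bind this quickly, far exceeding estimates from joints or progenitor markers.

Question 1. How much space should she reserve?

The pig yield is uncertain, and even human findings are limited and mixed across laboratories. She should pilot an aliquot, subtract unbound cells from input and verify microscopically. If the human 55% applied, she would need 6,000,000 × 0.55/5,000 = 660 cm², or nine flasks. At 70%, she would need twelve.

Question 2. Would strong staining demonstrate enrichment?

No. Human attached, unattached and unsorted cells all become largely positive in culture, and they grow similarly. She should keep all three populations and stain before and after expansion.

Question 3. How should she decide whether selection helps?

She should compare their three-dimensional matrix at matched passage across several pigs. She should include collagens I and II and bone, fat and cartilage differentiation, since human findings conflict on collagen and on what unattached cells can become. Bulk selection has shown no matrix advantage in human septal cells, so unsorted cells are a reasonable starting choice.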